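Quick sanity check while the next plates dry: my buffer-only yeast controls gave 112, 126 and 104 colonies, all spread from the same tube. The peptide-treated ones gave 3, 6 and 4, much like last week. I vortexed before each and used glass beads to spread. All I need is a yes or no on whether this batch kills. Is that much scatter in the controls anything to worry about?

Yes, this batch kills, and the scatter is nothing to worry about. Your controls average 114 colonies with a standard deviation of 11, just what random sampling predicts at that count. The treated plates average about 4, giving roughly 96% killing, or a 1.4 log drop. Carry on as you are.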